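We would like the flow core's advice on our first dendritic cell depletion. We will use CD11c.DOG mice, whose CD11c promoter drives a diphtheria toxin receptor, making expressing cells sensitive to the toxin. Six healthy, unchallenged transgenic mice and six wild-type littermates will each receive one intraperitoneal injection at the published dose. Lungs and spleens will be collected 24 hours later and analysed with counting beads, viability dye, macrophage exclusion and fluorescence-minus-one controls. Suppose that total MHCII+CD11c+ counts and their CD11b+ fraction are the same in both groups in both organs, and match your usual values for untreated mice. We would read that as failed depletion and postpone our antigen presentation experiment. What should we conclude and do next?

An unchanged count could mean that nothing died, or that something took the dead cells' place in the gate, so I need to see whether the second possibility holds up.

The toxin has to leave the peritoneum, bind its receptor and stop protein synthesis. From what I know of this strain, an effective dose should remove most splenic dendritic cells within a day, so 24 hours is not too early. Poor access to the lung would not explain an untouched spleen.

Could the cells have died and been replaced? Depletion can mobilise monocytes, which may acquire CD11c and MHCII and escape a macrophage exclusion. But these mice are unchallenged, and one day is very little time. Such replacements would also be largely CD11b positive, so that fraction should rise as the resident CD11b negative cells vanish. Restoring both the number and the composition in two organs would be a remarkable coincidence, and I drop that explanation.

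Next the tissue is dissociated and stained. Alveolar macrophages carry CD11c and could muddy the lung result, but they are excluded. Dead cells are removed by the dye, and although a few doomed cells might still look viable, I would not expect a whole normal population to do so. Beads remove the ambiguity of percentages. A preparation that lost most dendritic cells could flatten a difference, but both groups match the core's usual values. That match also argues against the toxin having lowered both groups equally.

So the fault most likely lies before the cytometer, with inactive toxin, an insufficient delivered dose or mice lacking the receptor. An occasional misplaced injection would hardly account for all six animals. These data cannot separate the remaining causes, though toxin potency is my first suspect because it varies with lot and handling.

I am confident enough to call this failed depletion and postpone the antigen presentation experiment. I would reconfirm the transgene, then repeat a small depletion with a fresh toxin lot titrated around the published dose, using the same readout at 24 hours.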